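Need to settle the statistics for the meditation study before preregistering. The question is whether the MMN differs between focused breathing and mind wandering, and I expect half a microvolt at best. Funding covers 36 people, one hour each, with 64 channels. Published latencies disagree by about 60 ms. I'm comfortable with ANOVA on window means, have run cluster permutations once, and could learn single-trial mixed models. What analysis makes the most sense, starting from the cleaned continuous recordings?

I'd preregister one two-sided paired t-test on mean MMN amplitude, with everyone doing both conditions in counterbalanced blocks.

Require only two identical tones before each deviant or standard. Requiring five can nearly halve your deviants, leaving a clear MMN but hiding a small condition difference. The best minimum is uncertain, so preregister five as a sensitivity check.

Filter at 0.1 to 30 Hz, reference to averaged mastoids, epoch from -100 to 400 ms, baseline-correct and reject beyond ±100 µV. Average deviant-minus-standard waves across Fz, FCz, FC1 and FC2. Centre an 80 ms window on the negative peak between 100 and 250 ms in the grand average pooled across conditions. With balanced trial counts, this settles latency without biasing the comparison.

You have 80% power for 0.5 µV only if participants' condition differences have a standard deviation of about 1 µV or less, so aim for 300 qualifying deviants per condition and report the confidence interval.

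Keep cluster permutations secondary, for effects elsewhere. Mixed models add little unless you're modelling fluctuating attention.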